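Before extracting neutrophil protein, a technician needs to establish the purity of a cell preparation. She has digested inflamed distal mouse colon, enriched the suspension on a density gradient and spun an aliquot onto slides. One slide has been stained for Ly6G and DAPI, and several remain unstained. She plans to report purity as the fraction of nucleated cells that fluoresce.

A cell fluoresces because it carries Ly6G, whatever its lineage. Digestion releases both neutrophils and distal colonocytes, which, unlike proximal epithelium, express Ly6G strongly even without inflammation. With N neutrophils and C stained colonocytes among T nucleated cells, the slide gives (N + C)/T, overstating purity by C/T. Because C varies between preparations, no fixed subtraction works.

She must therefore identify N directly. She should stain a spare slide for EpCAM, neutrophil elastase and DAPI, count EpCAM-negative, elastase-positive cells, confirm ring-shaped or lobed nuclei in some, and divide by T.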